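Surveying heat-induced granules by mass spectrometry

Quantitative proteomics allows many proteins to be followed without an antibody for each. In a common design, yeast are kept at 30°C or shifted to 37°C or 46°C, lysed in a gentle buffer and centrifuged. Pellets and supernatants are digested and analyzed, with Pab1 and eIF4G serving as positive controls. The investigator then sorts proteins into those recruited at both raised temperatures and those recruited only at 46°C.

The cells in this design are broken while nothing secures their weaker associations. Severe heat makes sturdy granules, but proteins gathered under mild heat may disperse into the buffer. The spectrometer then finds them in the supernatant, and the list labeled "46°C only" confuses stability with recruitment. The positive controls offer no protection, since they can sediment while other proteins are lost.

Prepare a crosslinked counterpart of every sample. Directly after stress, treat half of each culture with 1% formaldehyde for 1 hour in ice water, stop the reaction with 0.1 M glycine, wash and fractionate. Reverse the crosslinks, typically for 20 minutes at 95°C, before cleanup and digestion.

For each protein, divide the stressed pellet-to-supernatant ratio by the unstressed ratio from the same type of preparation. Enrichment at 37°C that appears only with fixation suggests a labile association, provided Pyk1 remains soluble. This recovery is not established across the proteome, so image selected candidates in cells before calling any of them specific to severe heat.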